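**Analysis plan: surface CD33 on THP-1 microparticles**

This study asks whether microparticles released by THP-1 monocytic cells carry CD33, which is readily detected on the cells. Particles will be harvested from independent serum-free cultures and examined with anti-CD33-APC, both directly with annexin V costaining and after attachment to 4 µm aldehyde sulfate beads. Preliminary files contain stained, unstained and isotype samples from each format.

Judge CD33 staining against identically prepared microparticles from confirmed CD33-negative cells, using T and B cell lines as candidates. Isotype and particle-free tubes can set the baseline too low because they miss this antibody's nonspecific attachment to particles.

1. Stain equal particle amounts with one filtered, titrated anti-CD33-APC stock at one concentration.

2. For direct acquisition, analyse annexin V-positive and annexin V-negative events separately.

3. For beads, block with glycine plus 5% bovine serum albumin and test the antibody without particles, since laboratories report differing success.

4. If background remains, try staining 15 µg of particle protein in 100 µl for 15 minutes. Wash at 20,000 × g for one hour, resuspend in 1 ml, couple to 1 µl of beads overnight at 4°C, and wash at 300 × g. Neither order is proven superior, and both require matched negative particles and antibody-only samples.

5. Calculate THP-1 particle fluorescence minus negative particle fluorescence. Declare detection only if this consistently exceeds the spread among negative preparations, and verify weak signals by immunogold electron microscopy. Nondetection leaves small or dim CD33-bearing vesicles possible.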